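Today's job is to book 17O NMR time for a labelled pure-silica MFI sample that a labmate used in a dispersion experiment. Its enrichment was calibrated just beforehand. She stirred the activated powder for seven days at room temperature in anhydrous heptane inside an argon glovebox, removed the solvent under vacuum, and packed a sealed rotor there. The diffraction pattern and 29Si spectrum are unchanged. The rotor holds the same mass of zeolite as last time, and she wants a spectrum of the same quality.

A week of stirring makes me ask whether the powder had anything to trade oxygen with. In liquid water, pure-silica zeolites can replace roughly 10–50% of their framework oxygen in that time, however hydrophobic they are and however few silanols they show. Diffraction and 29Si NMR can miss it entirely. Had she used ordinary water, I would expect this MFI to have lost about a third of its label, and I would recalibrate it and book more than twice the scans.

But her liquid was anhydrous heptane, which contains no oxygen. The powder was activated beforehand, handled under argon and sealed before it left the box. There was no reservoir of unlabelled water at any stage, so the cause of that loss is absent.

I'll use the existing enrichment value and book the same time as before, with the same pulse settings, recycle delay and number of scans. Her structural checks serve their usual purpose of showing that stirring did no evident damage. The sample needs no isotope correction or extra calibration.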